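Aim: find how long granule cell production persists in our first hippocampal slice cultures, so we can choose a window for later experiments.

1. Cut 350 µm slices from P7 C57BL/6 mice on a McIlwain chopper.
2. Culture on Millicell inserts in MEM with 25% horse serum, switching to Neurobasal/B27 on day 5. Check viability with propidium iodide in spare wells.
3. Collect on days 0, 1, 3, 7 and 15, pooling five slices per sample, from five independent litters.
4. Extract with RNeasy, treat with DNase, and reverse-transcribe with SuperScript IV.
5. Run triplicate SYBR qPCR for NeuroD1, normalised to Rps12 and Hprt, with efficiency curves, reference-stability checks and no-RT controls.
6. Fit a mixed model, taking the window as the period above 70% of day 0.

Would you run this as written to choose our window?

We want to know when new granule cells stop being made, so let's trace how that would show up in the tube. The measurement itself looks well protected. DNase and no-RT controls deal with genomic DNA, efficiency curves support the quantification, and stability checks address reference genes drifting after slicing. The medium switch on day 5 could alter neurogenesis, but if later experiments use the same schedule, that is part of the system we want to characterise.

What does NeuroD1 count, though? It rises in late progenitors and young granule neurons, which makes it attractive. However, it stays on after their last division, and the transcript is also present in more mature granule cells and hippocampal pyramidal neurons. At P7 we have a large population of recently born granule cells, and we are grinding up whole slices, including CA1 and CA3. Much of the signal therefore comes from neurons that existed before culture began.

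That can mislead us in either direction. Production could stop while existing neurons hold NeuroD1 above 70% of day 0. Alternatively, production could continue while the signal falls, because the original cohort matures, injured neurons die and proliferating glia contribute more of the RNA. Stable reference genes cannot correct that change in composition, and propidium iodide reports death without telling us about births. Even dissecting out the dentate gyrus would leave old and new granule cells mixed together.

I would not choose the window from this protocol, and I'm fairly confident that its threshold risks tracking maturation and survival more than production. The one change is to make birth dating the deciding readout. We give separate slices a short EdU pulse at each planned time point, chase for a fixed period of roughly a week, and count cells positive for both EdU and Prox1 in the dentate gyrus. The window is then the span of pulse dates that still yields enough new granule cells for our experiments, with NeuroD1 as supporting information.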